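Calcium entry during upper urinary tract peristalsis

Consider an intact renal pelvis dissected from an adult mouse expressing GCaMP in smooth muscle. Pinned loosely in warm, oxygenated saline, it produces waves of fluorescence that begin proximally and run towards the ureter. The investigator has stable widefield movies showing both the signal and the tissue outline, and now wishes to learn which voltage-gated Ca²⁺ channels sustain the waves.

Compare several blockers over a range of concentrations, because a single dihydropyridine can give either answer. At 1 µM, isradipine can erase visible waves while nicardipine leaves their frequency and spread nearly intact. Resistance may reflect Cav1.3, which is harder to block than Cav1.2, whereas abolition may involve isradipine's inhibition of T-type channels.

1. Assign preparations to nicardipine, isradipine, the selective T-type blocker TTA-A2, or time-matched vehicle. Begin with three mice per group, and use the variance to size the main experiment.
2. Record a baseline, then increase the concentration tenfold at a time from 1 nM to 10 µM. At each level, wait ten minutes and record for five. For single-dose movies, follow ten baseline minutes with twenty at 1 µM.
3. Score frequency and amplitude proximally and distally. Expect about half of the waves to stop short of the distal region even without drugs.
4. Make a space-time map from a line along the pelvis. For every wave, including short ones, calculate propagation = 100 × distance travelled / longest distance in that recording. Compare means per animal.
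5. Follow wall motion, since irregular contractions can outlast detectable fluorescence.

If both dihydropyridines suppress waves below 1 µM, L-type dependence is supported. If isradipine alone does so, call the waves "isradipine-sensitive" and list block of Cav1.3, T-type channels or both as possibilities. Suppression by TTA-A2 supports a T-type contribution but does not reveal isradipine's target.

Persistent waves do not demonstrate L-type independence. Loss of the response to 60 mM KCl confirms only that the drug is active, since depolarisation enhances its block.

The evidence for this disagreement is limited, and neither explanation has been directly tested, so confirm the pattern in your own preparations, especially in another species or tissue. Naming a subtype takes cell-specific deletion or dihydropyridine-insensitive mutants, and a smooth muscle indicator cannot show which cells a drug acts on.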